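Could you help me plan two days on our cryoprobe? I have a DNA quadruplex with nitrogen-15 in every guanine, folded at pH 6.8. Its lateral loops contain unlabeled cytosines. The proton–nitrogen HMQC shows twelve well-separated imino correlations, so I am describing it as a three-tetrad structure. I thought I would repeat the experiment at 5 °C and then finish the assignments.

Spend that time on pH before temperature. HMQC still detects the imino proton, so a severely broadened line is lost there too. Should your cytosines form a pair over an end tetrad, protons hopping on and off that pair could remove four correlations at pH 6.8. Seeing twelve again at 5 °C would prove little, because such loops can stay mobile in the cold.

Keep the sample folded, with no heating cycle between adjustments. Collect an HMQC and a nitrogen-decoupled proton spectrum at 25 °C at pH 5.8, 5.0 and 4.5, then at 6.5, 7.2, 8.3 and 9.4. Watch whether the aromatic pattern and conformer ratios hold, since a fresh family of peaks suggests another fold.

Integrate the fullest proton spectrum, because HMQC volumes depend on transfer losses and returning peaks may overlap. Sixteen proton equivalents from one conformer indicate four tetrads. Trace the cyclic H1–H8 NOEs at that pH, using single-site labels for ambiguous guanines.

This effect has little precedent. If you find twelve throughout and three closed NOE cycles, keep your description.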